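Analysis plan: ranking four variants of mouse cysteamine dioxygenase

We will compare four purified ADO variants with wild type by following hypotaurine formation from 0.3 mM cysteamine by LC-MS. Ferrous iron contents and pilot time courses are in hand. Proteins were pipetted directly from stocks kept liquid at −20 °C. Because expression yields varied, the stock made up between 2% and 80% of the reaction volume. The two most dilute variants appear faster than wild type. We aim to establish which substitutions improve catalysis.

Each peak area arises from two processes, enzymatic turnover and ionization of the product, and glycerol from a freezer stock affects both. A stock containing 50% glycerol would have left our pilot reactions with anywhere from 1% to 40%. Low levels matter little to turnover, but 40% raises the kcat/KM of mouse ADO roughly fivefold and 55% roughly sevenfold, apparently by favoring bidentate cysteamine binding at the ferrous iron. Normalizing to enzyme concentration alone could therefore credit a mutation with a solvent effect.

1. We will calculate final glycerol in every pilot reaction from the storage recipes. Unmatched runs will be excluded from the ranking.
2. Every protein will be reassayed at 0, 40 and 55% glycerol by volume, after concentration and buffer exchange where needed. Each milliliter will receive 0, 500 or 688 µL of 80% glycerol, less any stock contribution, with final concentrations of 20 mM HEPES at pH 8 and 50 mM NaCl.
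3. We will omit BSA, sucrose and PEG-200 because they inhibit. Reductants and chelators will require separate testing.
4. Mixtures will be thoroughly blended, equilibrated with air at 25 °C and gently aerated throughout. Enzyme will go in first, followed by fresh cysteamine. Each condition will have an enzyme-free control.
5. Timed samples will be quenched, diluted and read against hypotaurine standards with matching glycerol.
6. Blank-corrected initial slopes will be divided by ferrous enzyme concentration. Where substrate is well below KM, v/([E][S]) will estimate kcat/KM.
7. Variants will be compared with wild type only within a glycerol level. An advantage that vanishes on matching will not count as improved catalysis.

The evidence for activation is narrow, and variants may respond differently. We will therefore measure each protein's response instead of applying one correction factor to the pilot data.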